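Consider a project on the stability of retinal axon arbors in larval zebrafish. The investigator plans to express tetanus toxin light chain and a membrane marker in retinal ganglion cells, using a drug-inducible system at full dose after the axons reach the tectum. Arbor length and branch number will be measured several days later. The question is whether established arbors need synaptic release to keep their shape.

An effector that injures cells confounds any measurement of their shape, and late induction does not rule injury out. In fruit fly olfactory receptor neurons, tetanus toxin can damage axons even when expression begins in adulthood. Whether fish retinal axons respond similarly must be checked, because at full induction an injured arbor could be counted as a remodeled one.

Begin with a range of inducer doses, giving each to both active-toxin and inactive-toxin larvae. Test transmission at each dose, for example by imaging visual responses in tectal neurons. With the samples coded, inspect the axons for swelling and fragmentation, and record arbor dimensions without normalizing within genotype. Select the lowest dose that demonstrably blocks output.

In flies, older adults and cooler induction appear to lessen damage, but that evidence is anecdotal and supplies no schedule for fish.

If both groups show damage, examine the induction treatment, overexpression and genetic background. If damage vanishes only as transmission returns, the axons may need release for maintenance, or the toxin may be harming them in another way. In that event, repeat the experiment with an independent silencing method before assigning the change to silencing.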